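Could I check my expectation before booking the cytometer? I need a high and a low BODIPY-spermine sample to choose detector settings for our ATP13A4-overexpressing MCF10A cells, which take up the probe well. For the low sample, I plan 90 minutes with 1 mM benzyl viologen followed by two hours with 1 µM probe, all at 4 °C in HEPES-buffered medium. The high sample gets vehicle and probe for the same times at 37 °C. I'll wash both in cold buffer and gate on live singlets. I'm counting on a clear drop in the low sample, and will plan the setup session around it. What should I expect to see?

Does the low sample depend on benzyl viologen working well? I don't think so. It inhibits polyamine uptake, and overexpressed ATP13A4 might leave some activity despite it. But this sample also stays at 4 °C throughout. Cold nearly stops endocytosis and greatly slows ATP-driven transport. The 90 minutes of pretreatment also means the cells are fully chilled before they meet the probe.

Could the probe give a signal without entering? Yes. Spermine is positively charged and can bind the cell surface, and BODIPY adds some affinity for membranes. Cold washes may leave part of that behind. Would it close the gap? That seems unlikely at 1 µM, in cells already known to accumulate the probe well. It should just lift the low sample somewhat above unstained cells.

Might benzyl viologen disturb the measurement? It can redox cycle and stress cells, which could alter autofluorescence or permeability. But that chemistry depends largely on cellular enzymes, which are slow in the cold. The live gate should remove leaky cells. Viologens can also quench fluorescence, but that would only dim the low sample further. What about the medium? HEPES becomes a little more alkaline on cooling, but I see no way for that shift to restore uptake.

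Does it matter that temperature and inhibitor change together? It would if you wanted to assign the drop to either one. For detector settings, you only need bright and dim cells.

I am confident you will see a clear drop. Expect a bright population at 37 °C, possibly broad if expression varies, and a much dimmer one at 4 °C. Book the cytometer and run the setup as you describe.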